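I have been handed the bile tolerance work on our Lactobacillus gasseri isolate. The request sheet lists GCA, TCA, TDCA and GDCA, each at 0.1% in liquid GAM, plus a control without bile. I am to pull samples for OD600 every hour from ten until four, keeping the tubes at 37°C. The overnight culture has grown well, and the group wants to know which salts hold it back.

I need tubes I can still pipette at four, and GAM cultures with 0.1% glycodeoxycholic acid (GDCA) can gradually solidify. I will make that condition 0.05%, which should allow all six hours of sampling. TDCA has the same deoxycholate core but stays workable at 0.1%, so I will leave it there alongside GCA and TCA. Since the evidence for solidification is slight, I will first incubate each mixture for six hours, with and without cells, and test its flow hourly. Anything that thickens gets a lower dose and another check.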